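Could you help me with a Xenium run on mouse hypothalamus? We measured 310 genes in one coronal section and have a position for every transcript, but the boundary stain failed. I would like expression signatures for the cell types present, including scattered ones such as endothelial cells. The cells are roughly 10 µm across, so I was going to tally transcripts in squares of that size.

Start nearer 40 µm and use independent component analysis, which can unmix scattered types from shared squares. Cell-sized squares hold so few transcripts that components can describe single genes.

Try widths from 10 to 90 µm, running sctransform and FastICA with about 100 components at each. Within every component, z-score the gene loadings and count genes with |z| ≥ 3. Plot the fractions of components having one such gene and at most three. Pick a width safely above where those fractions shoot up, and confirm that several endothelial markers share a component.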